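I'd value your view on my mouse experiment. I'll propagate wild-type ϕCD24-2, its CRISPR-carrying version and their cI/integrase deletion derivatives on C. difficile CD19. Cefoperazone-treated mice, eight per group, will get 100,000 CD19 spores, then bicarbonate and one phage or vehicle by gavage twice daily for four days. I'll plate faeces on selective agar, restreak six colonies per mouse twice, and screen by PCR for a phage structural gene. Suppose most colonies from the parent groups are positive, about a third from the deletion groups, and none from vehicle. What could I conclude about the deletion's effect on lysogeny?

You could conclude that the deletion reduces lysogeny, as judged by stable phage carriage in the recovered bacteria, but apparently doesn't abolish it in the mouse gut.

My first thought is whether the PCR could simply be detecting phage you gavaged, since the faeces may contain plenty. But you're picking single colonies and restreaking twice, and each round dilutes passively carried particles by orders of magnitude. A clear band after that most likely means the phage genome is being maintained as the bacteria grow. Could the primers be amplifying a resident CD19 prophage? Then the vehicle colonies would be positive too, and they aren't. All the phages were also grown on the same host and the colonies handled alike, so the fall from most to about a third is reasonably attributed to the deletion.

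The remaining third is the interesting part, because a phage without its repressor and integrase should struggle to form a conventional lysogen. Perhaps resident prophages supply the missing functions, or the genome persists without integrating. A structural gene PCR can't separate those possibilities. If you want to call these isolates integrated lysogens, I'd run an attachment-junction PCR or sequence a few, which would also confirm that they carry the deletion and haven't acquired the parent phage.

For the numbers, I'd compare each deletion phage with its own parent and treat the mouse as the unit. Six colonies from one animal may be siblings, so you have eight replicates per group, although a difference this large should be detectable if it's reasonably consistent between mice. I'd also put the faecal CFU counts beside the percentages. You're measuring the share of survivors that carry phage, which reflects both lysogen formation and subsequent selection, so it isn't a rate of lysogeny per infection.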